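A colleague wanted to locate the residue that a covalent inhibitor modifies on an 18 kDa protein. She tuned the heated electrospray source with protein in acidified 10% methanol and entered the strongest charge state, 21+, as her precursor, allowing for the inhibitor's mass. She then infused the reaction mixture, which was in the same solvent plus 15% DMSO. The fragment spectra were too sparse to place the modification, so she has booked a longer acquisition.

She should recheck the precursor first. In heated electrospray, 5–15% DMSO can strip charge even from a protein that acid has unfolded, despite the supercharging its low volatility might suggest. At her concentration the loss could be two or three charges, leaving 21+ on the envelope's weak flank. She should record a full spectrum of the modified protein at 15% DMSO, look around 18+ and 19+, and isolate the strongest state. The effect is not seen consistently across labs, so that spectrum should decide her choice.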